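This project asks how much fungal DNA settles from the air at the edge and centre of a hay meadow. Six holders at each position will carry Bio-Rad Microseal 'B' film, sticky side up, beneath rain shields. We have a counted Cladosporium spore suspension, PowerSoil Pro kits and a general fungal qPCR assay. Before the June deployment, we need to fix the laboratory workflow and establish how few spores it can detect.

**Extraction.** Spores will be lysed while still on the film, which should yield about as much DNA as spores pipetted directly into the tube. Releasing them with acetone or ethanol and extracting the evaporated wash is excluded because it can eliminate amplification altogether. Our film's adhesive tolerates beating, and any substitute must first be spiked, beaten and inspected for clumps.

1. Cut a 3 × 1 cm strip and fold it into an open loop, joining only the edges so that beads can strike the adhesive.
2. Load the strip and 800 µL of lysis buffer into the kit's bead tube.
3. Beat three times for 45 seconds at 4.5 m/s, pausing for 15 seconds between cycles. Perform this set twice, placing the tube on ice after each set.
4. Follow the remaining kit steps and collect about 36 µL of eluate.

**Calibration.** Loads of 100, 1,000, 10,000 and 100,000 spores will dry overnight on strips, with four replicates per load. Equal aliquots without film, unexposed strips and reagent blanks will be extracted in parallel.

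**Calculations.** DNA standards will define Cq = m × log10(copies) + b, giving an efficiency of 10^(−1/m) − 1. Each extract's total will be 10^((Cq − b)/m) multiplied by the ratio of elution volume to template volume. Relative recovery will be the film total divided by the matching no-film total.

**Decisions.** Recovery consistently far below one will prompt a review before deployment, while values slightly above one will not be read as a benefit of film. Existing evidence is too sparse to supply a detection limit, so we will adopt our lowest consistently positive load.

**Field comparison.** Pilot films collected weekly will determine exposure time. Because spores settle unevenly, we will average three strips per holder and compare copies per square centimetre per day between positions, with holders as replicates.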